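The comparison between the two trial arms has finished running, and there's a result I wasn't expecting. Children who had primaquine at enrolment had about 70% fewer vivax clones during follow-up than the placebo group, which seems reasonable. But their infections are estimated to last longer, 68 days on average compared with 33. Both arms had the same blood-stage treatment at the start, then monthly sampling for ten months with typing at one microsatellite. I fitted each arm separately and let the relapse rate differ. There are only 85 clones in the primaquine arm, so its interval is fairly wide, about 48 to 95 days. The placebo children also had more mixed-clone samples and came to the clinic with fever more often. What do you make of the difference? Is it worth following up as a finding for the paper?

I wouldn't read this as primaquine prolonging infections. More likely the placebo estimate is being pulled down, by the relapse model, extra treatment or missed clones.

Monthly typing at one marker barely distinguishes a long infection from short ones joined by relapses, and these models tend to favour splitting, which shortens duration and inflates the relapse rate. With few relapses to invoke, the primaquine fit may suffer less, which alone could create your gap. An estimate of 33 days, about one visit interval, is also near the limit of what you can resolve. Plot duration against relapse rate in each arm's draws and look for a ridge.

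Check treatment too. If the extra fever visits led to antimalarials, placebo infections were cut short more often, and each course would end every clone the child carried. Unless the model knows those dates, it counts that as natural clearance. Refit with clones censored at treatment and the drug's prophylactic period excluded.

Next, minor clones are easily missed in mixed samples, so placebo infections may appear to end early or break into pieces. Let detection depend on the number of clones present, and retype some mixed samples if you can.

The most useful overall test is to simulate both arms with the same duration, trying say 50, 70 and 100 days, but with their own relapse rates, treatments and masking of minor clones, then run your existing analysis. Include placebo relapse rates below the fitted one. If a twofold gap often appears, you need no biological explanation. Also fit the arms jointly and estimate the duration ratio, bootstrapping by child, since those 85 clones aren't independent.

A real difference is possible. Primaquine leaves mostly new mosquito-borne infections, whereas relapses may be cleared faster because the child has already met related parasites. If the gap survives these checks, offer that as an exploratory finding, noting that comparing infections acquired after randomisation is no longer a randomised comparison. Otherwise, put the durations in the supplement, as probable lower bounds unless your simulations recover long durations. Either way, lead the paper with the 70% reduction.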